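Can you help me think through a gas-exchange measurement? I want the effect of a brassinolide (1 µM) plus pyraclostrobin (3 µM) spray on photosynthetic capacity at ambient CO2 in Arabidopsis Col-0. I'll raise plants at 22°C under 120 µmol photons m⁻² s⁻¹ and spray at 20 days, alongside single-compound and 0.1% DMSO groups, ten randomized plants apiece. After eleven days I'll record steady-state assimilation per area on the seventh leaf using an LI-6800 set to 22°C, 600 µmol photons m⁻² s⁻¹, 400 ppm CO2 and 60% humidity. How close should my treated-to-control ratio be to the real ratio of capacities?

Your ratio should be close to the real one, with uncertainty mainly from variation between plants. If that variation is around 10%, ten plants per group gives a standard error of roughly 4–5% on the ratio.

The setting worth considering is the light, since capacity implies saturation. For Col-0 grown at 120 µmol photons m⁻² s⁻¹, 600 is five times growth irradiance and should be at or near the plateau. Any small shortfall will be largely shared between groups and mostly cancel. Steady-state readings on the same leaf position, at matched CO2, temperature and humidity, therefore give a sound comparison of capacity per area at ambient CO2.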